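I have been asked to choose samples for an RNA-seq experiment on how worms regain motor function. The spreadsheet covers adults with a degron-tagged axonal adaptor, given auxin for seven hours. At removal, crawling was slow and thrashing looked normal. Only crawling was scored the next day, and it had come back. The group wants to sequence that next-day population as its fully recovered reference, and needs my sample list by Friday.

A quick sign-off could label worms as recovered just as their thrashing fails, mixing genes for decline into our recovery list. Thrashing may simply take over seven hours to respond, and the adaptor may stay depleted well beyond the wash.

Before choosing, I need each behaviour's onset in adults kept on auxin for 1 to 24 hours. I will compare those delays with the entire stretch of low adaptor, then score protein and both behaviours at 0, 24 and 48 hours after removal, beside age-matched controls. Only then can I name a reference.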